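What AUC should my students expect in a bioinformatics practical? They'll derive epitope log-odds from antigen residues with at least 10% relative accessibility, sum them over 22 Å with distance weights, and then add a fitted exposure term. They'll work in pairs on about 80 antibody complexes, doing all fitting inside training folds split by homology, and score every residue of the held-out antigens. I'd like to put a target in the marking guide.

Best answer: Inflation from overfitting is the usual concern, but your held-out families take no part in the fitting. More relevant is that the model learns from a selected subset and is examined on the full population. Selection flattens whatever distinguishes the subset from the rest, so the model misses clues that would count in the examination.

Here the accessibility threshold strips out the contrast between surface and core composition, a major source of the sum's power. Expect an AUC somewhere in the mid 0.6s from the sum, where an unfiltered table would reach the low to mid 0.7s. The exposure step won't close that gap completely, though I can't say how much will remain. With a target based on what the method can achieve, students with correct code would go hunting for bugs.

Change the handout so that buried residues stay in the background. Have students label residues within 4 Å of the antibody as epitope, count all the others as background, and compute log-odds with pseudocounts and redundancy weights. Put a provisional target of a little over 0.7 in the guide, allow about 0.01 extra for exposure, and confirm it by running the unfiltered version on the class's own folds.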